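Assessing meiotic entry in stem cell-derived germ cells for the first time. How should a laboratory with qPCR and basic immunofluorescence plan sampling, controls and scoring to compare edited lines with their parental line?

I'd run a time course with immunofluorescence as the main readout and qPCR as support, because meiotic transcripts can rise without cells truly entering meiosis. Pilot the parental line first to find the window.

- Use at least three independent differentiations, each with the parental line alongside, and ideally two clones per edit.
- Sample before induction and at three or four later points, roughly every two days for mouse or weekly for human. Include a late point to distinguish delay from failure.
- Measure STRA8, SYCP3, DMC1 and SPO11 by qPCR, plus DAZL and DDX4 for germ cell identity and two stable reference genes.
- Stain for DDX4 with SYCP3, and SYCP3 with gamma-H2AX. Count thread-like SYCP3 as meiotic and record puncta separately. Gamma-H2AX alone also marks damaged cells.
- Include testis or fetal ovary as a positive control, plus undifferentiated cells, uninduced cultures, secondary-only staining and no-RT reactions.

Score at least 200 germ cells per sample blind, in randomly chosen fields. Report both the fraction of cells that are DDX4-positive and the fraction of those that are meiotic, so that poor germ cell formation isn't mistaken for an entry defect. Treat each differentiation as one replicate.

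If threads are hard to resolve, make chromosome spreads and stain for SYCP3 with DMC1 or SYCP1. Human cultures often barely enter meiosis, so confirm that the parental line does before scaling up.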